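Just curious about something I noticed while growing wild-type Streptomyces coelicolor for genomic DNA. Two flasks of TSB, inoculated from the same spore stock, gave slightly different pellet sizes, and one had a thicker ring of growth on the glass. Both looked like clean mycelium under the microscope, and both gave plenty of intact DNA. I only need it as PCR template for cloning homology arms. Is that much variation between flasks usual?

Yes, that is entirely usual, and your DNA is fine to use. S. coelicolor pellet size depends on how the spores clump as they germinate, so small differences in inoculum, flask shape or position on the shaker show up in the final culture. The ring is just mycelium that splashed up, stuck to the glass and kept growing. Neither matters for PCR template.

If you ever want more even cultures, these help most:

1. Use a baffled flask or a stainless steel spring, with about 50 mL in a 250 mL flask at 30°C and 200 to 250 rpm, to break up clumps.
2. Vortex the spore stock well and use the same generous inoculum, since more spores generally give smaller pellets.
3. Siliconize the glass if the ring bothers you.

For the homology arms, the high GC content is the thing to plan around. Use a high-fidelity polymerase with its GC buffer or 3 to 5% DMSO, denature at 98°C, and start with 10 to 50 ng of template per 50 µL reaction. Either prep will do.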